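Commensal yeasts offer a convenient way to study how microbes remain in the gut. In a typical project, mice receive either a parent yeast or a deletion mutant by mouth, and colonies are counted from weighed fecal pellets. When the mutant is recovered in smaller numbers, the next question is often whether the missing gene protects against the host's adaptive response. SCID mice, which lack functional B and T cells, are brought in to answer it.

A new host requires a new choice of dose. An inoculum that distinguishes strains in normal animals may allow both to flourish in SCID animals, probably because populations approach an upper limit. Even a defect of tens of times can be concealed. The evidence is narrow and bacterial, so establish yeast doses by trial.

Begin with both strains at the customary inoculum and a tenfold dilution, extending downward as necessary. Seek a level where the parent is dependably and abundantly recovered but the mutant lags. Verify it in fresh groups of about ten, with a complemented control, and document every level.

A verified lag establishes some function independent of adaptive immunity. To assess an additional immune role, dose both hosts identically and test the strain-by-host interaction on log10 counts at each level.

Equal recovery at one inoculum means only that no difference was detected there. A persuasive case for immune evasion requires equivalence close to the parent's minimum colonizing dose, together with early and late samples showing that normal mice lose the mutant as adaptive responses arise.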